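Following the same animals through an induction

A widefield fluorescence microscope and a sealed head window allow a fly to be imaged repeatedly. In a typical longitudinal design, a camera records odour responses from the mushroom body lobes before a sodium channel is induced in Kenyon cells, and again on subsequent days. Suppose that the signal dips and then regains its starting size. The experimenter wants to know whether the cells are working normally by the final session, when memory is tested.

Calling this a recovery of firing could be badly wrong. Over days of channel expression, axonal calcium can rebound while spikes remain almost absent, whichever microscope collects the light. At the memory-test age, patch somata in vivo, inject graded one-second currents and count fast spikes, excluding plateaus. Fewer spikes at equal current than in identically induced, channel-free flies indicate suppression. Without electrophysiology, use optics that resolve cell bodies and average ΔF/F across them all, including unresponsive ones. This mismatch is known for NaChBac in Kenyon cells, and other combinations need their own check.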